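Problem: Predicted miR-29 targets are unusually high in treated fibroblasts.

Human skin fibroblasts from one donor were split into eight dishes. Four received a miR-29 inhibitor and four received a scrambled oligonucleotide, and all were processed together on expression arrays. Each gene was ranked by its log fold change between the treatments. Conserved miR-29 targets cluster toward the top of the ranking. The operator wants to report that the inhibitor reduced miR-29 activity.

Diagnosis: That reading is appropriate. High targets mislead when different genes are compared within a single profile. There, miRNAs with raised targets are not detectably scarcer than those with unshifted targets, and the elevation may reflect properties of the genes, which tend to have long, GC-poor 3′UTRs. Here, each gene is compared with itself in control cells. Its usual expression level cancels in the fold change, so a rise can indicate lost repression.

Action: Continue with the standard analysis. Keep the expressed genes, and use a one-sided Wilcoxon rank sum test to ask whether miR-29 targets have larger log fold changes than the predicted targets of other families. Confirm that the replicate dishes agree and that the shift is selective, using random gene sets and unrelated seed families for comparison.

If those checks hold, report that the inhibitor relieved repression by the miR-29 family. State the conclusion for the whole family, because members that share a seed cannot be separated by their predicted targets.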